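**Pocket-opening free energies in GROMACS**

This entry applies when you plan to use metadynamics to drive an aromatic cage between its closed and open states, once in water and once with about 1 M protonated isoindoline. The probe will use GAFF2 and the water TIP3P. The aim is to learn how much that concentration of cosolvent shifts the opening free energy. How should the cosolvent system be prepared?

1. **Test mixing before applying any bias.** At this concentration and with these models, isoindoline cations started as a layer around a protein fail to spread evenly. Biasing the cage does not address this, and your shift could be assigned to the wrong concentration.
2. **Simulate a small protein-free box for about 20 ns.** Insert probes and counterions at random at 1 M, so that any clusters cannot be remnants of a layer.
3. **Measure ring-centre radial distributions, cluster sizes and ring orientations.** Enduring parallel arrangements support π-stacking, the probable cause. If the solution stays uniform, keep the topology and go to step 6.
4. **If any clusters endure, first try an uncharged ring-centre dummy as a virtual site.** Use Rmin = 12 Å and ε = 0.0001 kcal/mol, which become σ = 1.069 nm and ε = 0.0004184 kJ/mol. Apply these only between dummies, to leave interactions with protein and water intact.
5. **Rerun with that single addition.** The comparison shows whether the dummy restores mixing.
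6. **Equilibrate the protein among dispersed probes.** Its surface can alter their distribution, so confirm an even bulk and then start metadynamics.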